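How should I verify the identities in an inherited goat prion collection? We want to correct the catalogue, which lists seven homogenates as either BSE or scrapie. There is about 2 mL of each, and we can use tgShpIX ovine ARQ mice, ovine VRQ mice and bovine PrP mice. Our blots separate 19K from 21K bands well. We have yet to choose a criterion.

Best answer: Be careful about letting a single character define identity across several hosts. What belongs to one type in its original setting may be shared in the next. Developmental biologists meet this in sex-reversing mouse gonads, where counting granulosa cells by their usual markers sweeps in a distinct supporting-like population.

For you, equating 19K with BSE would relabel good scrapie stocks, since most classical scrapie that transmits to bovine PrP mice can give that band. You also need a fact that the analogy won't supply: genuine goat BSE sometimes gives 21K in tgShpIX, though not in tg501 mice with identical PrP.

Use aliquots of each homogenate in all three lines, with known references. Multiply the fraction positive by a score favouring short survival. BSE should score lower in VRQ mice than in both others. Blot each positive brain, looking for mostly diglycosylated PrP in bovine PrP mice to support BSE. Amend an entry only when profile and blots agree.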